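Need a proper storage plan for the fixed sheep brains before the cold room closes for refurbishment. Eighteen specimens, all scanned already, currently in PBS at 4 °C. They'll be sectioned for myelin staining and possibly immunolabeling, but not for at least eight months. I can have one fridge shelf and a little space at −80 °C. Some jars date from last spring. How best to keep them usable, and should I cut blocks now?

Yes, cut blocks now. I'd keep most in PBS with azide on the fridge shelf and freeze a small cryoprotected set for immunolabeling. Well-fixed tissue should be fine for myelin staining after eight months, and the main risk in plain PBS is microbial growth.

1. Inspect the jars, oldest first. Separate any with cloudy fluid, mold or softened tissue. Stain a few sections from one of last spring's brains now, including your likely antibodies, to see what has survived.

2. Photograph each brain, mark one hemisphere, and cut 5 to 10 mm coronal slabs matching the MRI plane. Photograph the slabs in order before taking blocks, so you can register sections to the scans. If any centers are pink or soft, postfix in 4% formaldehyde for 24 to 48 hours and rinse.

3. Store the fridge set in fresh PBS with 0.02 to 0.05% sodium azide, fully submerged in sealed containers with pencil labels inside. Check monthly and change the solution every two to three months. Azide is toxic, so keep it away from acids and drains.

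4. For freezing, take one or two blocks per brain, about 5 mm thick. Move them through 15% and then 30% sucrose at 4 °C until they sink in each, allowing about a week altogether.

5. Freeze these in OCT using isopentane cooled with dry ice, then wrap in foil and bag airtight at −80 °C. Section a spare block first to check for ice damage.

If the shelf is too small, heat-sealed bags of slabs take far less room than jars. Spare tissue can also sit in buffered formalin at room temperature, though prolonged fixation weakens immunolabeling. Paraffin blocks need no cold storage and suit Luxol fast blue, but processing shrinks tissue and extracts lipids. If electron microscopy is a possibility, put small pieces into glutaraldehyde before freezing anything.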